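Dead cells and a normal protein yield are easily mistaken for proof of thorough extraction. Brief trifluoroacetic acid treatment gives both with Staphylococcus aureus, yet mass spectrometry identifies far fewer peptides than after bead-beating, possibly because the wall is incompletely opened. A preparation can pass its routine checks without any of them testing access.

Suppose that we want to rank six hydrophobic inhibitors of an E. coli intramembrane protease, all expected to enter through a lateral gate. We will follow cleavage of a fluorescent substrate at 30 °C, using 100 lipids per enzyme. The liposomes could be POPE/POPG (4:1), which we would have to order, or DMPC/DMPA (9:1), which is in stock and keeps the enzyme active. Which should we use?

Once again, the reassuring check says nothing about whether an added agent gets through the surroundings. Activity resembles protein yield, and the bilayer resembles the wall. If entry is restricted, good inhibitors will rank too low. Grinding is no answer here, because the assay needs its membrane.

Start with the native-like POPE/POPG. An ABC transporter inhibitor that works at tenfold excess in that mixture can require 300-fold in DMPC/DMPA, possibly owing to poor penetration. Whether the protease behaves similarly is unknown, so first titrate a known inhibitor in both, from equimolar to at least 300-fold, with an hour's preincubation and separate solvent controls. Rank the series in the mixture that responds at low doses, since at 300-fold the drug could constitute 75% of the membrane's molecules.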